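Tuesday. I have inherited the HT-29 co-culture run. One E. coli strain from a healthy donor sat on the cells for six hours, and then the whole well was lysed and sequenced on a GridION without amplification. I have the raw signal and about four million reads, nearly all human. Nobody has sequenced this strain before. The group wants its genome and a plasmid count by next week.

My habit is to assemble whatever misses the human reference, but leftover human repeats could fake plasmids and knot the graph. I also need Dam methylation, which is readable without a bacterial reference.

I'll basecall for 6mA, keep the modification tags, and score each unmapped read's Dam sites, counting above 0.8 as yes and below 0.2 as no. Reads with at least three calls, half or more positive, get assembled. Those thresholds are unproven, so I'll check that human reads fail them and compare with the unfiltered assembly.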